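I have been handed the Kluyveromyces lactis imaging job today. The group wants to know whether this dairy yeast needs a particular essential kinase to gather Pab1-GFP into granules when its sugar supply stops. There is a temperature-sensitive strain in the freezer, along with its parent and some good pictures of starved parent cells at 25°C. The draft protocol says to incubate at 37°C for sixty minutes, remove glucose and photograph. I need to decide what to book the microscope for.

The sixty minutes worries me. In S. cerevisiae, that much time at 37°C can suppress glucose-starvation granules without any mutation. If K. lactis behaves similarly, I could blame the kinase for a heat effect, or miss its role because the parent fails too.

I will start from 10 minutes in medium already at 37°C, with an hour at 33°C as my fallback. Those figures are thinly supported even in baker's yeast, and I cannot assume they transfer.

My first booking is therefore for the parent alone. I will establish when its granules appear, then use that starvation time after 0, 10, 20, 30 and 60 minutes of heating, with warm washes for heated samples. My measure is the percentage of cells with foci when starved minus that when fed. A usable hold must keep this close to the unheated value. If granules are scarce, I will ease the heating and keep starvation fixed.

Then I can compare both strains, shifted and unshifted. Before believing a negative, I need evidence that the kinase was actually off.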